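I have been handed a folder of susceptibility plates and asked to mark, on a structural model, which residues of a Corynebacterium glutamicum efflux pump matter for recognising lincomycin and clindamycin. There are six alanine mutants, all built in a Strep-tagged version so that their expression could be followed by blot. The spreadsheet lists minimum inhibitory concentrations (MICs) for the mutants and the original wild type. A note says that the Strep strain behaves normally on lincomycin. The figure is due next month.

Ordinarily I would divide the wild-type MIC by each mutant's, but that combines two changes, the substitution and the tag. The lincomycin note does not settle clindamycin. If the tag alone cost eightfold there, six harmless substitutions would all look like clindamycin contacts, and I would draw a binding pocket that does not exist.

I cannot predict whether this tag behaves that way. I need wild type, unmutated Strep strain and a pump knockout tested together on both drugs, with the mutants alongside. I will use twofold steps from the knockout's MIC to double the wild type's, repeating any single-step differences.

For each drug, wild type divided by Strep gives the tag's cost, which I will report separately. Strep divided by knockout tells me how much protection remains. Strep divided by mutant is the number for my figure.

If ample protection remains, partial loss still allows these comparisons, and I can dose the expression checks from the tagged strain's MICs. If it sits near the knockout, or we need native activity, I will ask for a different construct.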